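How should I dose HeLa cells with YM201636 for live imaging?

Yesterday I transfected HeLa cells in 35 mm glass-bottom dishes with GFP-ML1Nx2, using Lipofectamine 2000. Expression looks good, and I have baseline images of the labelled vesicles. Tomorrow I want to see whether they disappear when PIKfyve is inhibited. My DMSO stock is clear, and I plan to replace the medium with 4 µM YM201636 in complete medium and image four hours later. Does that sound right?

Best answer: The dose and timing are reasonable, but wash the cells at least three times with complete medium first. YM201636 can precipitate readily with transfection reagents, and a single medium change leaves residue. Your cells could then receive a low, variable dose. This happens in the dish, so a clear stock is no reassurance, and waiting two days has not been shown to prevent it.

1. Warm at least 8 mL of complete medium per dish.
2. Dilute the drug in fresh medium that has never touched transfection reagent, and prepare matching DMSO medium.
3. Aspirate the dish, gently add about 2 mL of drug-free complete medium, rock, and aspirate again.
4. Repeat until you have done at least three washes, keeping the cells wet. Handle vehicle and untransfected controls identically.
5. Add drug or DMSO medium, start the timer, and return the dishes to the incubator.
6. After dosing and again before imaging, look for crystals or particles that are absent from the transfected DMSO dish.
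7. Compare vacuolation in mock-transfected and untransfected cells given the same drug medium. If the mock dish responds less, or you find precipitate, repeat with more washes before raising the dose.

Do not take vacuoles as proof of full delivery. HeLa cells show mild vacuolar effects after four hours at just 100 nM, so you could lose much of your dose and still see some.

Your treatment can nearly eliminate ML1Nx2-labelled vesicles. If they persist, check delivery before interpreting them, and remember that the probe's specificity for PI(3,5)P2 is disputed. Apilimod at about 30 to 100 nM for four hours provides confirmation with a second inhibitor.

The precipitation warning comes from a bench observation. The mechanism, amount lost, and range of reagents involved are unsettled, so three washes is an inexpensive precaution and has not been optimised.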